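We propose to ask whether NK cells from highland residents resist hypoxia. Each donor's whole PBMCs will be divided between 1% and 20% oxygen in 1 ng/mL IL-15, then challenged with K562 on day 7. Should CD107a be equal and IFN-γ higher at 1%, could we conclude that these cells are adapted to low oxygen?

Variation between donors is handled by the paired design. My objection is that one late reading stands for an entire response, when intervening changes can cancel or even invert an early deficit. An aortic clip in pregnant rats nearly halts flow at placement, yet deficits days later are milder, probably through compensation. Your week of culture allows similar concealment, here probably because normoxic controls divide and lose cytokine output. You could credit adaptation for an ordinary result.

Ordinary donor PBMCs give exactly your proposed pattern on day 7, despite suppression of both responses on day 3 and continuing impairment of killing. Please move the flow assay to day 3, include lowland donors, and report both oxygen arms with division tracking. Keep day 7 for measuring target death. Resistance should appear as smaller deficits than the lowland group's in those assays.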